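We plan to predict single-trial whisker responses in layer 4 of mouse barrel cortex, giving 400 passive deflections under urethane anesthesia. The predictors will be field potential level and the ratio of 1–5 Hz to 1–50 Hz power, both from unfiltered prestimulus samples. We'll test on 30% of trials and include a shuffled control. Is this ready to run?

Best answer: A conventional frequency band is worth questioning, since a setting chosen in one condition can discard information in another. That happens with this ratio in awake mice, where it understates predictability, probably because waking states differ at frequencies well above 5 Hz.

For that problem to arise, though, the band must have been moved out of the conditions it was made for. Your mice are anesthetized, which is where the convention comes from, and synchronized activity under urethane is dominated by slow fluctuations. There is no reason to assume that the wider band useful in waking would help.

Go ahead with 1–5 Hz as planned, and report held-out variance explained together with the band.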